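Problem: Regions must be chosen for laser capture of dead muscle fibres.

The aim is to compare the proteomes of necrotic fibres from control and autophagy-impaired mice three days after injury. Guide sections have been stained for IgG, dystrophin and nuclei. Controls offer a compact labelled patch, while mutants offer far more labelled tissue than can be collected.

Likely cause: The wider area may contain living, permeable fibres, which would contaminate only the mutant samples. Neither IgG entry nor internal dystrophin proves death.

Remedy: Capture positive fibres surrounded or invaded by infiltrating cells as necrotic. Collect those with ordinary size and contour, peripheral nuclei and no adjacent infiltrate in a separate tube marked leaky.

Verification: Evidence that such fibres recover is sparse, so section additional animals around day 6. Full-sized fibres with peripheral nuclei and restored sarcolemmal dystrophin in that area favour recovery. Small, centrally nucleated ones point to replacement.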